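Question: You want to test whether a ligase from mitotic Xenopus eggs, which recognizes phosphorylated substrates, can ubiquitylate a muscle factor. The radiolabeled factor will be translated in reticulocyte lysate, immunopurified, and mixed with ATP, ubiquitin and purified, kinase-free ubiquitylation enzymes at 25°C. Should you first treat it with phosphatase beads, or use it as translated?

Model answer: The substrate comes from an active mixture that may modify it, which invites suspicion. PCR, for instance, can generate a falsely "spliced" product from unspliced plant bZIP60 template, probably because of hairpins. In whole mitotic extract, phosphates acquired during translation can hasten a protein's progress to a hyperphosphorylated form that escapes degradation, so a dephosphorylated comparison is useful.

That escape requires kinases to continue the phosphorylation during the assay. Here the substrate has been purified away from the lysate and the enzymes are kinase-free, so it cannot occur. Nor could anything replace stripped phosphates that the ligase needs.

Use the protein as translated. Incubate it with and without ligase, and look for a ligase-dependent ladder of ubiquitylated forms.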